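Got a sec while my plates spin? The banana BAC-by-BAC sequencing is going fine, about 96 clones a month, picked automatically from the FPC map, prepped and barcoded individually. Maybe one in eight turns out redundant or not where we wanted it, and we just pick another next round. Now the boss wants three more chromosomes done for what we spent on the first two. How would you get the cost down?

I'd stop prepping and barcoding clones individually and sequence them in pools. Assuming similar chromosome sizes, you need about a third off the cost per chromosome, and with something as small as a BAC, preps and libraries usually cost much more than the reads. Check that against your last few invoices first. Eliminating every bad pick would only save about 12%.

Start with pools of 8 to 12 clones. Grow them separately so slow growers aren't lost, combine equal amounts by OD, and do one prep and one barcoded library per pool. That turns 96 libraries into 8 to 12. Pool clones from different contigs, so that shared sequence isn't mistaken for overlap, and assign the assemblies back using BAC end sequences, predicted fingerprints or the Musa reference.

Repeats are the main catch, so use long reads if you can, aiming for roughly 50 to 100x per clone to allow for uneven pooling. With short reads, start nearer four clones per pool. Keep the lysis gentle too, since E. coli DNA wastes reads, and batch enough pools to fill a run.

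Then go after the one in eight, because wrong picks are harder to untangle in pools. Place any existing end sequences on the reference and your finished BACs before picking, avoid Q clones, and look over weak overlaps by eye. With capillary fingerprints, contigs still carrying about 20% or more Q clones may be chimeric, since false joins sharing many bands can survive the DQer and stricter rebuilds. That warning doesn't hold in every map, so see whether your misplaced picks cluster in those contigs. If so, anchor them first, splitting only where end sequences or markers put at least two clones in each of two separate regions. Sequencing well-spaced clones first and choosing gap fillers afterwards also cuts redundancy.

Before switching, rerun about 24 finished clones at two pool sizes and compare the assemblies and cost per finished clone. Keep individual preps for the ones that drop out or won't resolve.

It's also worth asking whether the boss needs sequenced clones or just the chromosomes. If it's the latter, get a quote for whole-genome HiFi at about 30x per haplotype. Banana is only 500 to 600 Mb, so that may well give you all eleven chromosomes within budget, with your map as a check.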